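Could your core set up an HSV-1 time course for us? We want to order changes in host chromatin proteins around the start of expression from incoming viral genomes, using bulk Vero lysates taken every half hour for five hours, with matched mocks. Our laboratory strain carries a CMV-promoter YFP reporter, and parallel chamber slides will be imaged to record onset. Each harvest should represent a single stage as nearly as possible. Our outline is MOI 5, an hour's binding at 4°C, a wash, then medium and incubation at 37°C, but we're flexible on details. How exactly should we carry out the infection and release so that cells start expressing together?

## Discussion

Cold binding followed by warming is the accepted way to synchronize HSV-1, and it should align entry fairly well. Yet the goal here is simultaneous expression. Could cells enter together and still start hours apart? After fusion, capsids must reach nuclear pores, and each genome must escape repression and begin transcription. Those waits vary, and cold binding does nothing to align them. I suspect they would smear onset over several half-hour harvests.

Uninfected cells are a small concern, since MOI 5 nominally leaves under one percent. An acid wash would remove late entrants but leave the nuclear variability. YFP maturation adds a lag, though a broadly shared one.

What would shorten the wait inside the cell? If onset follows the first genome to succeed, more genomes should make it both earlier and tighter. Modest warming should also speed transport and transcription, and laboratory HSV-1 generally expresses its early genes at 39°C. I am fairly confident about dose and less so about temperature. Warming can itself alter chromatin, but matched mocks help account for that, whereas they cannot unmix stages in a lysate.

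I would use evenly seeded, just-confluent Vero monolayers, chill them for ten minutes, and bind virus at MOI 50 in a small volume of cold HEPES-buffered medium for one hour at 4°C with rocking. I would wash twice in the cold, add medium prewarmed to 39°C, call that time zero, and hold at 39°C throughout, lysing a separate dish directly at each harvest.

Mocks should receive equivalent virus-free preparation and the identical temperature history. Before the full run, I would compare the spread of YFP onset on slides against the original outline, to learn whether adjacent harvests are resolvable. My choice is MOI 50 with release at 39°C, expecting tighter onset with some remaining overlap.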